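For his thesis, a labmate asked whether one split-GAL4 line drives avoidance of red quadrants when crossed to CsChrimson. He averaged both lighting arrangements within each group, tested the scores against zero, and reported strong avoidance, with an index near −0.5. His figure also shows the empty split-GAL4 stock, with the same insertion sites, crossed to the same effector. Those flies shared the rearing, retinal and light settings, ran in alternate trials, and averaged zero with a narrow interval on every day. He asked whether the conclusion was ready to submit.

His conclusion stands. A test against zero misleads when the genetic background has a light preference of its own, because that whole preference gets counted as an effect of the neurons. Empty split-GAL4 flies carrying the effector can be attracted to red light even when empty conventional GAL4 flies are not, and an aversive line can then appear indifferent. That observation rests on little evidence and need not hold for every stock or rig.

The deciding fact is already in his figure: the properly matched control sits tightly at zero. It has the right driver type and effector, received the same treatment, and ran in the same sessions. There is no offset to remove, so zero is a sound reference for these data.

I would therefore finish the analysis as he began it.

1. Calculate (flies in lit quadrants − flies in dark quadrants) / total flies over the last five seconds of each illumination.
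2. Average the two arrangements, which cancels positional preference and leaves one score for each independent group.
3. From the n scores, take the mean and standard deviation s, and compute t = mean / (s/√n) with n − 1 degrees of freedom.
4. Report the mean with its confidence interval, and read an interval entirely below zero as avoidance. He planned a single comparison, so there is no screening correction to make.

Subtracting his control mean would give the same estimate with a slightly wider interval, and he needs no new baseline experiment. The control should stay in the figure, where readers can see why zero is reasonable.

The remaining cautions apply to any driver line. Before attributing the behavior to one cell type, he would want another driver for those cells and images of the brain and nerve cord. His statement that activating this line drives avoidance can go in as written.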